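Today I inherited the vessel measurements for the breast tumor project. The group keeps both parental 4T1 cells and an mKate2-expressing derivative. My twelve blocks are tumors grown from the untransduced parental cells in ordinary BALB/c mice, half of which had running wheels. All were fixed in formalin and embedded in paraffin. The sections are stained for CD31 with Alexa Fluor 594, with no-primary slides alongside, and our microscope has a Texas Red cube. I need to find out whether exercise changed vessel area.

The usual approach is to threshold the red channel and divide positive area by tumor area. Its flaw is that a threshold counts anything bright enough, whatever the source. That matters in tissue expressing mKate2, because the protein can keep fluorescing after formalin, wax and dewaxing, without any antibody or retrieval. It passes through the same filters as Alexa Fluor 594, so expressing cells would be scored as vessels.

These tumors, though, came from untransduced cells in mice with no reporter. There is no mKate2 in the blocks to survive. I can use the slides as they are and follow the normal routine.

1. I will have the slides coded so that I do not know which mice had wheels.
2. I will choose an exposure that leaves the brightest vessels unsaturated and keep it for every slide, including the no-primary controls.
3. I will outline viable tumor, leaving out folds, tears and necrosis, and sample fields on a regular grid so that I am not drawn to vessel-rich patches.
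4. I will set one threshold above the background on the no-primary slides from both groups. Red blood cells often autofluoresce in fixed tissue, so I will check that they contribute little area at that setting.
5. I will overlay the mask on several stained images to see that it follows vessel walls, then apply it unchanged to the whole set.
6. For each tumor, I will sum the CD31-positive area, divide by the viable area sampled, and multiply by 100.
7. I will decode the slides and compare the groups using one value per mouse, reporting the difference with its confidence interval.

The resulting percentage can be read as CD31-stained area in the ordinary way.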